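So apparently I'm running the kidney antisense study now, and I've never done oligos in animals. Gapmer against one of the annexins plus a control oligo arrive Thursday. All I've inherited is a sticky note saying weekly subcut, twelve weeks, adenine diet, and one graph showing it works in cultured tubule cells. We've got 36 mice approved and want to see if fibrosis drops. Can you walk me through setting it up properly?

Start with a small pilot, because gapmers accumulate in proximal tubules and can cause kidney injury themselves.

1. Before Thursday, confirm that the gapmer matches mouse, the control has matching chemistry and your approval covers the dosing and diet.
2. Dissolve in sterile saline, check concentration by A260 and freeze aliquots. Inject at 10 mL/kg. Typical weekly doses are 5 to 10 mg/kg for LNA or cEt, or 25 to 50 for MOE.
3. Pilot nine mice on chow for three weeks, three each on control, low dose and high dose. Look for at least 50% kidney knockdown with normal ALT, BUN and histology. If it's toxic or inactive, change the oligo.
4. Randomize the rest, all one sex, to adenine with gapmer (nine), control oligo (nine) or saline (five), plus normal diet (four). Saline exposes control oligo toxicity.
5. Use 0.2% adenine, starting oligo a week earlier for prevention, or two to three weeks later to test treatment.
6. Weigh three times weekly and check BUN monthly. Twelve weeks of adenine is harsh and fibrosis appears by four to six, so agree on duration, diet breaks and weight limits with your vet.
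7. Collect three days after the last dose for blinded Sirius red, Col1a1, Kim-1, annexin knockdown and serum chemistry.

Order the diet today, ideally casein based, which mice accept better.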